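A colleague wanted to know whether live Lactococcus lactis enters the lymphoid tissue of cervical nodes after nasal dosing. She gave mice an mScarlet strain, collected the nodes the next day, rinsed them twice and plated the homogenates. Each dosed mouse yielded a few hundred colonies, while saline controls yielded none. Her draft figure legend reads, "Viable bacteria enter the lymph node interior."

Published as it stands, that legend could mistake arrival at the node for entry into it. A few hundred colonies can come almost wholly from bacteria caught on the capsule or inside attached lymphatics, where rinsing is unlikely to clear them. The saline controls say nothing about position.

I would retain the cultures as evidence of viability and add an imaging group at the same interval after dosing. She should fix those nodes with their adjacent tissue, prepare 10 µm longitudinal cryosections throughout their depth, and label B220, CD3 and nuclei. Sampling must be generous: if a node holds 200 bacteria, imaging 1% of it should reveal only about two.

She then needs complete 40× mosaics, margins included, checked against nodes from mice given nonfluorescent L. lactis. For every mouse, she should tabulate intact bacteria under four headings: surrounding tissue, capsule or subcapsular sinus, B-cell zone and T-cell zone. The proportion in the two zones is her measure of entry. If she finds only peripheral cells, the legend should say that viable bacteria drained to the node, with no entry demonstrated on day one.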